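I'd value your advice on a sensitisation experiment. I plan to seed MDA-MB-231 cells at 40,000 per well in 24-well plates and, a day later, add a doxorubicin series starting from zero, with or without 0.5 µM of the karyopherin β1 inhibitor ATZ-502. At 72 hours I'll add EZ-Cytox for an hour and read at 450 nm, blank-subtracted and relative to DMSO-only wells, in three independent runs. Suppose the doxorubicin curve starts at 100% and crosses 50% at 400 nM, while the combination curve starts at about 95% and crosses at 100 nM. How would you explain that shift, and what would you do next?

Let's start with what we'd expect if the drugs acted independently. The inhibitor alone leaves 95% of the signal, so the combination should give about 0.95 times the doxorubicin curve. With a slope near one, that moves the crossing from 400 nM to roughly 360 nM. Reaching 100 nM takes much more.

Could the 95% hide a substantial effect of the inhibitor alone? After four days, 40,000 cells could become roughly 200,000 to 400,000, approaching confluence, and either crowding or a saturated colour reaction could compress the top of the scale. However, even on our simple curve, the inhibitor would need to remove about 40% of the cells to explain the shift. A ceiling hiding that much would require controls well into a plateau. Mild compression is plausible with this seeding and a one-hour incubation, but it is unlikely to account for fourfold.

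We should also remember that EZ-Cytox measures metabolic activity, and doxorubicin-arrested cells can enlarge and keep reducing the dye. That can shift the apparent potency relative to cell counts, and it leaves open whether the combination causes more death or deeper arrest. Doxorubicin's own absorbance is negligible at these concentrations.

The likeliest reading is therefore real, roughly fourfold sensitisation by a dose of ATZ-502 that does little alone. Reduced karyopherin β1-dependent nuclear import of repair or survival factors, such as NF-κB, is a plausible explanation, although the curves don't establish it. Next we'd run a small dose matrix with Bliss or Loewe analysis, using direct cell counts, and add annexin V and colony formation to establish cell fate. We'd then check that 0.5 µM blocks import of a known cargo and that partial KPNB1 knockdown reproduces the shift. Measuring intracellular doxorubicin and γH2AX recovery after washout would help separate increased drug accumulation from impaired repair.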